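A binding-dead mutant is supposed to show what one interaction contributes. An influenza polymerase mutant unable to grip RNA caps travels unusually fast in the nucleus, apparently showing that caps restrain it. Yet another such mutant moves normally. The fast one has also lost a host partner, which probably explains some of its speed.

In starved Zymomonas bacteria, deleting ATP synthase's catalytic part abolishes the ATP rise after an acid pulse. However, these cells also respond poorly to glucose, which yields ATP without the synthase. Nobody knows why, but their flat trace cannot measure the synthase's contribution.

Both mutants are more broadly disabled than their labels admit.

**Exercise**

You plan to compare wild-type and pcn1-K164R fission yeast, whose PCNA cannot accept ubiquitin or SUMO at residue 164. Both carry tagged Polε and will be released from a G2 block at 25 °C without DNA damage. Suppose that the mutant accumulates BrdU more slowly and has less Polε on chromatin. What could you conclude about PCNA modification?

**Solution**

The argument rests on a single altered protein whose remaining abilities are untested, and any incidental damage will be counted as the intended loss. Modification here matches cap binding or synthase activity, while PCNA's general competence matches the host contact or the other ATP routes. You could wrongly make modification a major driver of replication.

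Conclude only that the allele impairs replication, probably because the protein is partly defective. Bulk progression can stay nearly normal without the ubiquitin ligase Rad18, and Polε binding can survive loss of either Rad18 or the SUMO ligase Pli1.

Not all laboratories agree, so add rad18Δ, pli1Δ and rad18Δ K164R yourself. A ubiquitylation phenotype must appear in both rad18Δ and K164R, and be no stronger in the double. Expect it to be modest. Compare BrdU profiles at one quarter, one half and three quarters of total replication for lagging late regions in rad18Δ, then test for reduced loaded PCNA and increased single-stranded gaps.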